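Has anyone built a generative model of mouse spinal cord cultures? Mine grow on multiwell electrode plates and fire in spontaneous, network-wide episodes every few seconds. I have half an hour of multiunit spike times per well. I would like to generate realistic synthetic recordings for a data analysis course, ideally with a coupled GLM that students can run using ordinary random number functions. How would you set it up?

Recordings like these arise when recurrent excitation lifts a network into a state that briefly maintains itself. Activity then collapses, and the cells recover. Your model has to reproduce the collapse as well as the rise, and the count distribution seems central to that.

Start with 10 ms counts. For each electrode, let H be a bias plus filtered network spikes minus adaptation, and let the mean be λ = λmax/(1 + exp(−H))^γ. Estimate λmax and γ too. The customary exponential link is unlikely to burst properly.

Leave out self-history filters and track c ← c(1 − dt/τ) + S·dt/τ, with S the count. Fit roughly five timescales and gains common to all electrodes. These make bursts larger after longer pauses.

Maximize a negative-binomial likelihood, holding its shape r near the boundary between quiet and burst counts. Five times the median electrode's mean is a reasonable choice.

Although that extra noise looks like a burst trigger, it acts mostly once a burst is under way. For r = 0.2, variance is just 1.2 times Poisson at λ = 0.04. At λ = 1 it is sixfold, and 70% of bins are empty, against 37% for Poisson. A saturated network gains little from occasional large counts, but a run of blanks can knock it back to rest.

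Your students must therefore keep the distribution. Have them draw an independent g from Gamma(shape r, scale 1/r) for each electrode in each bin, then draw Poisson(gλ). Anyone who skips g should still see plenty of bursts, but longer ones. Anyone who refits with a Poisson likelihood will probably see very few, as those couplings seem unable to maintain the active state.

Finally, let the model run on its own output and compare durations, sizes, intervals and electrode order with each well. Next-bin accuracy cannot establish these.

The basis for this advice is qualitative and comes from cortical culture, so try both samplers. They should differ less if adaptation alone ends your bursts.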